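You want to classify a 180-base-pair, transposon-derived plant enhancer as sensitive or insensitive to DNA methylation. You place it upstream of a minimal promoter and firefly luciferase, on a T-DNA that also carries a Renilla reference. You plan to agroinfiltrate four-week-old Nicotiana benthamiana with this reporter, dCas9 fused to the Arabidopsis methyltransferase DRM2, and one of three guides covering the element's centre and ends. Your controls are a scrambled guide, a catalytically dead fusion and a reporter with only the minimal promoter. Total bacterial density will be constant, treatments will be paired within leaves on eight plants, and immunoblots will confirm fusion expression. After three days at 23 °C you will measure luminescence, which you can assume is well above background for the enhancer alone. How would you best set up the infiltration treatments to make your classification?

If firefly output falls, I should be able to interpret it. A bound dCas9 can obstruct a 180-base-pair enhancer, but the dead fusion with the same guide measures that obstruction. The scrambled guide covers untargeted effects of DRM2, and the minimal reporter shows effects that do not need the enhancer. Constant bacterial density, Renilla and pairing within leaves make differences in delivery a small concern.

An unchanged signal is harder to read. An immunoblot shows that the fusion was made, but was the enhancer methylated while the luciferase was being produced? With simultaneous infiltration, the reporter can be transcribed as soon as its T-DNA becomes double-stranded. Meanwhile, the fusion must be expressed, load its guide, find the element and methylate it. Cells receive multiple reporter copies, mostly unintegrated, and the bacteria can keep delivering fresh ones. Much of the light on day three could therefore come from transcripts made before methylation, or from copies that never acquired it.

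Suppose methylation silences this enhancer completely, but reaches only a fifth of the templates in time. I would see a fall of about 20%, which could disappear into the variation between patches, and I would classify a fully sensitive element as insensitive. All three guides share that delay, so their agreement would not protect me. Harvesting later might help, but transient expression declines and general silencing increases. That silencing raises another possibility, because it includes the leaf's own RNA-directed methylation, for which a transposon-derived sequence is a natural target. Could my enhancer be methylated even with the scrambled guide? If so, DRM2 might change nothing because the work was already done. Bright luminescence would not warn me, as I do not yet know how methylation affects this element. I cannot predict how far the host will get in three days, so the treatments should push methylation in both directions.

Alongside active and dead DRM2, I will infiltrate active and dead dCas9–TET1, testing each with the scrambled guide and each targeting guide within leaves. The guides will stay separate, since limited experimental findings with these editors suggest that sometimes only the central one works. Bisulfite sequencing of control and targeted patches will show both the starting methylation and whether editing reached enough copies.

If either enzyme changes firefly relative to Renilla beyond its dead and scrambled controls, while sparing the minimal reporter, I will call the enhancer sensitive. Steady output despite a large methylation shift will support insensitivity, and without such a shift the element stays unclassified.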